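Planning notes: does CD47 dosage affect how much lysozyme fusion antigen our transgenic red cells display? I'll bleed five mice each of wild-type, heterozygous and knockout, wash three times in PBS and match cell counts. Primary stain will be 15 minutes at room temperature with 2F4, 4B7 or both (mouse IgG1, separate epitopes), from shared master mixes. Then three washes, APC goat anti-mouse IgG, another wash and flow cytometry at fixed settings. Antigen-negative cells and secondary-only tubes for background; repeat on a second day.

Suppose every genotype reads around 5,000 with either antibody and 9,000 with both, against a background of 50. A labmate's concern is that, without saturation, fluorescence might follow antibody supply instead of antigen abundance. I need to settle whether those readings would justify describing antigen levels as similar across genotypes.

The labmate's concern turns on the difference between incomplete occupancy and antibody exhaustion. When antibody is in excess over antigen, the fraction of sites occupied depends on concentration, affinity and time, even below saturation. All genotypes share the epitopes, master mixes and incubation, so that fraction cancels in the comparison. Cells with half the antigen still give about half the signal.

The cancellation fails only if the cells capture most of the antibody, so that every tube reports the amount added. The amounts are not stated, but a rough estimate is possible. A million cells with 10,000 to 100,000 sites each offer 10¹⁰ to 10¹¹ sites, while an ordinary 0.1 to 1 µg of IgG supplies about 4 × 10¹¹ to 4 × 10¹² molecules. Exhaustion would therefore need unusually dilute antibody or a heavy cell load. Both antibodies would also have to run out at nearly the same signal, whereas matching readings follow naturally from two epitopes present once each on the same protein. The rise to 9,000 does not itself prove primary excess, since two limiting antibodies would also add.

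A second possibility is that the shared secondary or the detector imposes a ceiling that flattens differences. Here the combined stain is informative: the same system can report 9,000, so the readings at 5,000 are not at a ceiling. The 10% shortfall from perfect additivity suggests mild crowding or compression at most, far too little to conceal a substantial difference. Background, at 1% of the single-antibody signal, is negligible.

The readings would justify describing surface antigen levels as similar across wild-type, heterozygous and knockout cells. Saturation is not required for this relative comparison, although it would matter for counting copies per cell. Reporting each genotype's signal relative to wild-type, with its interval, will show how close the match is.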